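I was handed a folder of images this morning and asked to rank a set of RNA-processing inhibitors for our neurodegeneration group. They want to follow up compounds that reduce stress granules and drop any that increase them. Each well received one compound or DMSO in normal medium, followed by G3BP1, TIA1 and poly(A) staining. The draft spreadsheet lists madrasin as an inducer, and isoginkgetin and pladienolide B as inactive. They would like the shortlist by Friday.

Resting cells have hardly any stress granules, so a strong suppressor looks just like DMSO. I can't rank these wells. The two "inactive" splicing inhibitors may be the best hits, since both can nearly eliminate assembly under stress.

I need a new plate with every treatment duplicated, one copy receiving 0.25 mM arsenite for the closing 30 minutes. I'll start isoginkgetin at 100 μM for 4 hours and pladienolide B at 0.5 μM for 24 hours, then vary both, as those conditions derive mainly from one cancer line. I'll rank by the drop in percent positive cells relative to DMSO plus arsenite, record granule area, and retest hits with thapsigargin.

I also distrust "inducer". Our stains aren't exclusive to stress granules, and madrasin's puncta lack eIF3b, eIF4B and RPS6. I'll check those markers, eIF2α phosphorylation, and the expected resistance to cycloheximide (100 μg/ml, 30 minutes) and ISRIB pretreatment (5 μM, 3 hours), against arsenite controls.

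For now, madrasin's row will say "stress-like granules", and every row will say "suppression untested".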